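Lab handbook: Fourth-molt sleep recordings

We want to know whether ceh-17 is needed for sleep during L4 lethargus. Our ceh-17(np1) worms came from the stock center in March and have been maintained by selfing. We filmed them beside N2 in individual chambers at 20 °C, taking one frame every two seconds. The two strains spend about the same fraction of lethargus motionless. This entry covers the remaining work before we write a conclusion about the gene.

1. Genotype fln-2 by sequencing or allele-specific PCR in the mutant, N2 and crossing males. This stock carries X-linked fln-2(ot611), and its background hides a quiescence deficit. Filming more worms cannot remove that bias.
2. Backcross to verified N2, confirming that np1 stays and ot611 goes. This step matters most, because it exposes the deficit.
3. Film N2, the stock and the outcrossed line together, so that conditions cannot explain differences.
4. Subtract consecutive frames, calling change below 1% of body size quiescent. Compare quiescent fractions in ten-minute windows. Expect less quiescence after outcrossing, with unchanged lethargus length.
5. Count quiescent runs over six seconds as sleep bouts. Regress their duration on preceding motion duration, genotype and the interaction, with animal as a random effect. Wild type sleeps longer after longer activity. This response is impaired in both mutant backgrounds, so it reveals what totals miss.
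6. Seek rescue or a second allele to support a role for ceh-17. Call ot611 a candidate suppressor until you reintroduce it alone, because outcrossing removes other variants too.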